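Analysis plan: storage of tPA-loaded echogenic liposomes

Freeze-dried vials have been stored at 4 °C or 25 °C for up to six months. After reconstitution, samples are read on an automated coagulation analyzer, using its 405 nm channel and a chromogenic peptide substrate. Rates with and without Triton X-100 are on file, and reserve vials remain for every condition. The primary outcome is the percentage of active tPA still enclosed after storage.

Enclosed tPA can cleave small substrates in such liposomes, so the gain on lysis can understate loading. We will therefore assay reserve vials with buffer (A), a fourfold molar excess of active PAI-1 (B), 0.5% Triton (C), or Triton followed by PAI-1 (D).

The outcome will be 100 × B/A. Activity that withstands PAI-1 but vanishes in D will be scored as enclosed enzyme and will not count as a control failure.

Because laboratories report mixed results, we will compare A with C, corrected for Triton's effect on free tPA. If C is clearly higher, we will substitute 100 × [1 − (A − B)/C].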